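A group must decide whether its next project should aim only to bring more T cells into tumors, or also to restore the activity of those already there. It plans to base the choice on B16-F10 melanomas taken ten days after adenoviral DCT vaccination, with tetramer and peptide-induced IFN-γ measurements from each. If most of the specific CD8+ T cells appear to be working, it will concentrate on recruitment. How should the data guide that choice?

Let a tumor hold N specific cells. Tetramer detects a fraction a, giving T = aN. Background-corrected IFN-γ staining detects a fraction b, giving G = bN. Hence G/T = b/a, which equals the responding fraction only when a = 1. In these tumors T is below G, so the ratio exceeds one although the responders are impaired, wrongly favoring recruitment alone. Report T and G separately. Measure peptide sensitivity, IFN-γ per responder, TNF-α and CD107a against spleen and blood, none of which requires N, and direct the restoration work at the deficits those comparisons reveal.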